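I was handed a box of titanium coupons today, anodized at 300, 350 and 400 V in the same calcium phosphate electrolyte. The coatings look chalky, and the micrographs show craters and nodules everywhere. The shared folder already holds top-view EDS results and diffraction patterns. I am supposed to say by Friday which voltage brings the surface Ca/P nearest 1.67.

I could just sort the existing numbers, but those spectra mix depths on very uneven ground. They might sit as much as 0.5 above section values, by a different amount at each voltage, so I could pick wrongly.

I need polished cross-sections, then, with three or more line scans apiece from metal to resin. I'll keep each coating's outer 2 µm, less if titania intrudes, drop the voids, and take mean Ca over mean P in atomic percent. That should track diffraction better, though the support is slim, so I'll compare my ranking with the patterns.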